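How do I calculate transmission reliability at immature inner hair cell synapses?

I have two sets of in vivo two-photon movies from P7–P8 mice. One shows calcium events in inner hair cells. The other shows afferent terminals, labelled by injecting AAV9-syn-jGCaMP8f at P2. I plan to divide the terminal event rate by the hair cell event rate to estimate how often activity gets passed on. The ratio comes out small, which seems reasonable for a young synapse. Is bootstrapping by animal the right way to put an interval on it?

**Best answer**

A terminal event reaches your spreadsheet only after calcium rises, binds the indicator and yields enough extra photons to beat the noise. These endings are tiny, so when they hold little indicator, successful transmission can look just like failure. That is the likely reason neonatal AAV9-syn-jGCaMP8f can show only around a tenth of the events seen with transgenic GCaMP6. Bootstrapping won't remove that bias.

Get a new numerator from age-matched NeuroD1-Cre mice carrying Cre-dependent GCaMP6f, or from Snap25-GCaMP6s mice. Neither requires injection.

When you open the bone over the apex, leave the duct membranes unbroken, or you will get bigger, longer supporting-cell waves. Spend at least five minutes on each field, and capture the quieter modiolar terminals along with the pillar ones.

Next, swap out frames defocused by breaths so that timing is retained, register away lateral drift, and interpolate your traces at those points. Run top-hat filtering and Voronoi-Otsu labelling on the mean image. Attach each terminal to the closest hair cell, and let trace correlation decide borderline cases.

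Convert to ΔF/F0 = (F − F0)/F0, taking F0 as baseline fluorescence. Call an event when a peak tops twice the trace's SD and its half-maximum width is over 200 ms. Count divided by duration gives each terminal's rate. For your ratio, pool the terminals of each hair cell and merge peaks within a second, so that shared events aren't counted repeatedly.

You should see about four terminals per cell in a plane and on the order of one or two pooled events a minute. Plot rate against resting brightness and noise, especially if you fall well short. Also report how many visible terminals were active and over what period.

Don't just multiply your old numbers by ten. That factor rests on little evidence, and low expression hasn't been tested separately. Bootstrap the new ratio by animal, remembering that it compares detectable calcium events and cannot give reliability per spike.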